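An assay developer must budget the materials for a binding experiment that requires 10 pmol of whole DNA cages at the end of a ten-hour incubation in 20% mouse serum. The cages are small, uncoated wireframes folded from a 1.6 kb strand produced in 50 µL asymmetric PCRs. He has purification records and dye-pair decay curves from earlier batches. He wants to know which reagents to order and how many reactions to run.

The size of the order depends on the fraction of cages that survives, so settle the scaffold recipe first. With ordinary nucleotides, only about a quarter may remain. Supplying 15–20% of the nucleotides as α-thio-dNTPs roughly doubles that fraction and halves the starting material required.

Order all four analogues, and plan on 40 µM of each alongside 160 µM of its normal counterpart. Do not budget for further savings from a richer mixture. The reaction still makes scaffold at 50%, but the cages assemble badly and break down readily, and the damage is evident by 35%. Buying more staples is no dependable remedy.

The number of reactions is the required intact amount divided by the product of survival and scaffold yield per reaction. With survival of 0.5 and a purified yield of 0.3–0.8 pmol, 10 pmol calls for 25–67 reactions, plus an allowance for assembly and cleanup losses.

Because these planning figures come from one geometry, confirm folding by microscopy and survival by FRET in a small batch before committing the budget.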